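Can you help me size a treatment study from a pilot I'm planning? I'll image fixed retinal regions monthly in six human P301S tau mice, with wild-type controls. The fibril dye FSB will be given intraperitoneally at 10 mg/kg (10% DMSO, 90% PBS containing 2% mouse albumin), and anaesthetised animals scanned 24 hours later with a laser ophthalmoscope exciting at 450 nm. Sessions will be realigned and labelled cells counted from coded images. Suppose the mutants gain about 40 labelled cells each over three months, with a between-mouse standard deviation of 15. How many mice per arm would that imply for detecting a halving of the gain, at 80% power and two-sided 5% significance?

I start with what FSB relies on. It is a Congo red relative developed for brain amyloid, so it needs β-sheet fibrils and access to neural tissue. Human P301S mice form fibrillar tau, including in retinal neurons, and FSB crosses into the nervous system, where clear ocular optics let me see it. Excitation at 450 nm is off its peak, but counting bright inclusions needs only adequate contrast. Autofluorescence would have to add tens of spots to matter, which the wild types would reveal.

The usual power formula assumes independent, roughly normal measurements with similar spread. Cells cluster within animals, but I have one gain per mouse, and a mean of 40 with a standard deviation of 15 suits that approximation. My remaining reservation is that six mice estimate spread loosely: a true standard deviation of 20 would require about 17 per arm. That argues for a margin, without biasing the calculation.

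Halving the gain gives a difference of 20 cells, so I get 2 × (1.96 + 0.84)² × 15² / 20² = 8.8, rising to 10 with the t-test correction. That implies 10 evaluable mutant mice per arm, and I would enrol about 12 to cover losses, using the pilot's ages and imaging schedule.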